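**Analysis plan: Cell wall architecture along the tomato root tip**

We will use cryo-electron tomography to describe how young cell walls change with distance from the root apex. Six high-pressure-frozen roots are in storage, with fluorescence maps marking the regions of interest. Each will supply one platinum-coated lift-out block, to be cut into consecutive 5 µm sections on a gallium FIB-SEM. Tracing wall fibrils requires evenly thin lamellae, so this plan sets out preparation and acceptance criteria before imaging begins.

**Rationale.** Our central requirement is that no leading face be polished until its section's top has been capped. Sectioning exposes surfaces that the block's coating never reached. Simply polishing and then coating, however low the current, leaves curtains that could obscure fibrils. The probable cause is that the unprotected top seeds grooves in the face, which disrupt the platinum deposited afterward.

**Preparation.** We will first fasten all sections securely, keeping their tops and leading faces accessible. With the grid at right angles to the gas injector, we will apply an organometallic platinum cap for about 20 seconds. We will then set the grid at right angles to the ion beam and polish through the cap, using a cleaning cross-section at 30 kV, 1 nA, and a nominal depth of about 4 µm.

Each face will be inspected at this point. Grooving will prompt examination of the cap before any reduction in current. Smooth faces will receive about 60 seconds of platinum at the milling angle of approximately 10°.

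Thinning will use 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm, and 0.1 nA to 500 nm. A final pass at 50 pA, with 0.4–0.8° of overtilt to even out the rear, will bring lamellae to 150–200 nm.

**Calibration.** The benefit has not been quantified, rests on one instrument, and has been inconsistent in other labs. We will therefore take an expendable section through to cryo-TEM first. Deposition times will be adjusted until the cap persists through polishing and some front coating remains after thinning.

**Acceptance.** Lamellae will enter the analysis if overviews show a continuous, void-free platinum edge and minimal curtaining. Streaks originating at breaks in that edge will be logged as face preparation or coating faults. Vitrification will be assessed separately, since this preparation cannot correct freezing damage.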